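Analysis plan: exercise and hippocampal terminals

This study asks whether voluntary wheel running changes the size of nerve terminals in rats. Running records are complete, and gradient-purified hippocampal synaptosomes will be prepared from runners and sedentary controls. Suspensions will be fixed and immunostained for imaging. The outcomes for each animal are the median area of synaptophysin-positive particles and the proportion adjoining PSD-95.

Formaldehyde would inflate both outcomes by clumping particles, even with brief, cold, glycine-quenched fixation. We will therefore fix in PBS with 2.5 mM ethylene glycol bis(succinimidyl succinate) (EGS) for 10 minutes and quench with glycine. The negatively charged particles will attach to positive polylysine glass for one hour, without centrifugation or surface crosslinking. Because supporting evidence is qualitative and from crude mouse material, sizes will be checked against unfixed aliquots. Since those also aggregate, pelleting and delays will be minimized. Before interpreting pairing, we will count VGLUT1/VGAT double positives as suspected aggregates.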